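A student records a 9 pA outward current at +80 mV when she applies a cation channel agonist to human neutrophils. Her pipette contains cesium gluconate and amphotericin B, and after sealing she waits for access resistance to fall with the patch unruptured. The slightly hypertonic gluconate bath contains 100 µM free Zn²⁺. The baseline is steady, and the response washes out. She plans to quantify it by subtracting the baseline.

**1. When do chloride replacement and a mildly hypertonic bath fail to isolate neutrophil cation currents?**

They can fail during conventional whole-cell recording. Dialyzing the cytoplasm activates LRRC8A-dependent anion current without any swelling, and gluconate permeates well enough to add an outward component that builds over minutes. Small signals then require a blocker such as NPPB.

**2. Is that cause present in her experiment?**

No. She gains electrical access through amphotericin pores and leaves the membrane under the pipette unbroken. In this perforated configuration, the anion current remains essentially absent, which fits her steady baseline. Adding NPPB would risk altering the cation channel for little benefit.

**3. How should she obtain the response amplitude?**

She should proceed as planned with her existing solutions. For each cell, she averages the current at +80 mV just before application and subtracts it from the average during the response. She can divide by capacitance to obtain current density. As in any perforated recording, she should monitor access resistance and exclude cells in which a sudden drop signals rupture.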